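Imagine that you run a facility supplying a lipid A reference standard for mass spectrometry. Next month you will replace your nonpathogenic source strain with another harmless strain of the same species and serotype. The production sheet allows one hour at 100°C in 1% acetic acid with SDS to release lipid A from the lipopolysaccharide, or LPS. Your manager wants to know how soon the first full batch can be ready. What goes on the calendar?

Strains of one species can need very different hydrolysis conditions. Burkholderia pseudomallei strains do, and yours might, so copying the sheet gambles the batch. Schedule a pilot, comparing equal treated and untreated loads on a silver-stained gel beside the old strain. If intact LPS survives, double acid and SDS to 2%, then 4% if needed, sampling hourly through four hours at 100°C. In that event, allow time to compare spectra with an independent preparation cleaved in 1 M acetic acid, and to test the harsher treatment for damage on the old strain. Book production afterward, using the mildest successful conditions.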